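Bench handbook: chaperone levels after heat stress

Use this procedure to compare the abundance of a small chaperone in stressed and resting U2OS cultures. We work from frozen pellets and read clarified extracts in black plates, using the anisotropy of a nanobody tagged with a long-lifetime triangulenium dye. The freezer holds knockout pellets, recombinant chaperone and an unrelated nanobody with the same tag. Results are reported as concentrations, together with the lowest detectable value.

1. Suspend 50 million cells per mL in PBS, 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors, and freeze-thaw three times. EDTA would sequester the magnesium needed next.
2. Incubate with a nuclease that cuts both DNA and RNA for 90 minutes at 37 °C. This step matters most. Both polymers stay dissolved through clarification and can retard free probe, so an undigested extract may appear to contain extra chaperone.
3. Clarify at 20,000 × g for 20 minutes at 4 °C to remove debris, then allow 10 minutes with probe before reading.
4. On first use, read the unrelated nanobody in buffer, digested extract and mock-incubated extract. Raise the dose until background is steady, which shows that digestion is sufficient.
5. Immunoblot the supernatant, since warming can degrade or precipitate the target. Digest colder if necessary.
6. Subtract the unrelated nanobody's value from each sample. This handles leftover offset, although only digestion recovers range.
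7. Prepare subsaturating standards in equally digested knockout extract, keeping total extract constant so backgrounds match. Report 3.3 times the blank standard deviation divided by the slope as the limit.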